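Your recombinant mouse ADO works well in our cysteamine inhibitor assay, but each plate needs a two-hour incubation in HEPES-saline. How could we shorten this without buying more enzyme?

I'd first try reading the plate earlier. Run a time course at 15, 30, 60 and 120 minutes with uninhibited and enzyme-free wells, and take the earliest point in the linear range with Z′ above 0.5. You may already have enough signal.

If not, compare 0, 40 and 55% (v/v) glycerol, mixing thoroughly and calibrating your readout in each. Concentrated glycerol activates mouse ADO, apparently by favoring productive cysteamine binding at the iron. At 55%, rates can rise roughly sevenfold well below KM and two- to threefold at saturation. Low percentages do little, and sucrose, PEG-200 and BSA inhibit.

If you're working at room temperature, also try 37 °C with prewarmed reagents. On the same plate, compare pH 7.5 and 8.0, and your usual saline against 50 mM NaCl. Give each condition its own blank, since warmth and higher pH also accelerate cysteamine oxidation. Make the substrate fresh, and use shallow volumes with shaking, because ADO's rate depends on oxygen.

Incomplete iron loading may also limit activity. Test a small aliquot with one or two equivalents of fresh ferrous ammonium sulfate and 0.5 mM ascorbate, checking that neither disturbs your readout. If cysteamine is well below KM, raise it to about KM (which glycerol lowers), but going much higher will mask competitive inhibitors.

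You can also put the same amount of enzyme into half the volume, using half-area or 384-well plates, which should roughly halve the incubation. If you currently measure substrate loss, detecting hypotaurine instead lets you stop at much lower conversion, though throughput may suffer.

Before switching, confirm that a reference inhibitor gives a comparable IC50, keeping the compound preincubation unchanged so that slow binders aren't missed.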